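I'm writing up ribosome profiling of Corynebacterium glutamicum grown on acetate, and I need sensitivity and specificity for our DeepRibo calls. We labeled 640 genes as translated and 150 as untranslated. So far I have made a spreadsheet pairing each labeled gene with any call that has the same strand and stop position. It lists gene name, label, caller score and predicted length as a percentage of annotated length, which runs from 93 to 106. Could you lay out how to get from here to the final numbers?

The usual approach is to count a gene as found when a call shares its stop, and its flaw is that it ignores length. Some callers, notably Ribo-TISH, often report short fragments within bacterial genes, and every in-frame fragment has the right stop. When that happens, you need to require substantial reciprocal overlap, typically 70%, before claiming recovery.

Your paired calls, though, are all between 93% and 106% of the annotated length. They share an endpoint with their genes, so every pair would pass even a 90% reciprocal requirement. There are no fragments inflating your matches, and you can go ahead with the pairing you have.

1. Fix the score cutoff at the value you intend to report, and keep the calls that meet it. Avoid choosing it to make these particular labels look good.

2. Reduce the spreadsheet to one row per matched gene, so that alternative starts cannot count twice.

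3. Count the matched genes labeled as translated and divide by 640. This is your sensitivity. Genes with no call stay in the denominator.

4. Count the matched genes labeled as untranslated, subtract that count from 150, and divide by 150. This is your specificity. Present it beside sensitivity, because a caller can find nearly every translated gene just by calling nearly everything.

5. Leave calls outside the labeled genes unscored. You do not know whether those regions are translated, so they are neither true nor false positives.

6. In the methods, give the caller version, the score cutoff, how the labels were assigned, and the fact that matches were made by strand and stop. Include the length range so that readers can see the matched calls were essentially complete.

Describe the result as gene detection. Claims about exact start codons would need further evidence, such as initiation-site profiling.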